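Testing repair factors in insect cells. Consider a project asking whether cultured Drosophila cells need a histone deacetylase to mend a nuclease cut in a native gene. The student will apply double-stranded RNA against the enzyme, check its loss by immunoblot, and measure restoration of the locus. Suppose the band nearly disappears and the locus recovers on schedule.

An immunoblot does not measure depletion at the cut. For SIRT1 at an engineered break in human cancer cells, strong knockdown can leave substantial chromatin immunoprecipitation signal, with recruitment reduced or delayed. Whether fly cells behave alike is unsettled, so measure local depletion directly. Immunoprecipitate the deacetylase and its histone substrate mark before cutting and across the recovery period, normalizing to input. Calling the enzyme dispensable takes clear recruitment in controls and none throughout in depleted cells. The student should add this series and meanwhile report the requirement as unresolved.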